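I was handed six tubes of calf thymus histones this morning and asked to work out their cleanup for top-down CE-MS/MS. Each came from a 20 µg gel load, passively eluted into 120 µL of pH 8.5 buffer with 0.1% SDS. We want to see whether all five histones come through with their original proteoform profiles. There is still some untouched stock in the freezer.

My habit would be acetone precipitation, but these tubes are basic. I could lose H1 entirely and gain +98 Da satellites resembling proteoforms, probably from acetone condensation products. I cannot count on ice or hurrying to save me.

I'll use trichloroacetic acid, adding 40 µL of 100% (w/v) stock dropwise to reach about 25%. After 30 minutes on ice, I'll pellet at 10,000 × g for 10 minutes. Two 500 µL ice-cold acetone rinses should be tolerable on that acidic pellet, with 5 minutes at 16,000 × g each. All spins stay at 4 °C.

Next I'll air-dry for 20 minutes, dissolve in 100 µL of LC-MS water and vacuum-dry. That order matters, since the acetone must be gone before I add 50 mM ammonium acetate, pH 9.

The evidence is slim, so I'll compare stock, eluate and pellet on a gel, then check spectra against the stock for surviving H1 and new satellites. I'll watch H4 too, since this precipitation favors H1 and family ratios will need correcting.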